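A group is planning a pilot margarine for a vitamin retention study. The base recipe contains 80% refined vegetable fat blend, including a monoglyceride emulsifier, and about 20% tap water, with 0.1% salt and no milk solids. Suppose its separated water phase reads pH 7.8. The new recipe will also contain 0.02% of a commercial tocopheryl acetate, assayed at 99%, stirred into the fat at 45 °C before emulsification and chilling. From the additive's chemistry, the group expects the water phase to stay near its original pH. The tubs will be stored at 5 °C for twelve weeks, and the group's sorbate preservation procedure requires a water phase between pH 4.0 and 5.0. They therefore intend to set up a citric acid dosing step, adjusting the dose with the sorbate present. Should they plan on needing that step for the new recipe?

Tocopheryl acetate is a neutral, fat-soluble ester. Despite its name, it does not supply free acetate or acetic acid on dissolving, and it should remain almost entirely in the fat. To acidify the water, it would have to carry an acidic impurity or break down.

How much could an impurity do? A kilogram of margarine contains 200 mg of additive and about 200 mL of water. Even if the whole unassayed 1% were acetic acid, and all of it entered the water, I would have 10 mg per litre, or about 0.17 millimolar. That would matter in pure water, and there are no milk proteins here to buffer it. But tap water giving pH 7.8 ordinarily contains bicarbonate at around a millimolar or more. This extreme assumption might bring the pH down to about 7, or somewhat lower in soft water, which is still far above 5.

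Complete hydrolysis would release about 2 millimolar acetic acid, enough to matter. However, this is a hindered ester, sheltered in fat, warmed only to 45 °C and then stored cold, with no evident source of esterase in the refined ingredients. I expect very little to split in twelve weeks. In any case, acid that appeared slowly could not protect the tubs at the start. The fat, emulsifier and salt were already present when the base recipe read 7.8, so their contribution is accounted for.

The sorbate does affect the dose. Its protective form is the undissociated acid, with a pKa near 4.8, and only about a thousandth is in that form at pH 7.8. The usual potassium salt will consume acid as the pH is lowered, so adjusting with it present, as the group intends, is the right order of work.

I am confident that their expectation is sound, although the amount of citric acid must come from their titration, since I do not know the water's alkalinity. They should plan on needing the dosing step for the new recipe and set it up as intended.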